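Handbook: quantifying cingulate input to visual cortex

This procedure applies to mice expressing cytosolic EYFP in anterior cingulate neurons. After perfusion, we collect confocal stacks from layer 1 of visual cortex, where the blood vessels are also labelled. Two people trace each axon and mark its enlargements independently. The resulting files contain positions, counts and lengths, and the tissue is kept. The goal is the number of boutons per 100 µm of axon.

1. **Record N / L, count over length, as raw varicosity density.** EYFP reveals axon shape. A third or so of enlargements may lack synapses, and synapses between them go unseen. Agreement between scorers removes neither error, and a size cutoff cannot be trusted to isolate synapses.

2. **Plan to calibrate this projection.** This choice matters most. Findings vary among laboratories, and it is unknown whether pathway or technique explains that, so check on our own material.

3. **Acquire volume electron microscopy (EM) of the imaged tissue.** Cover at least 40–50 µm in each dimension, since axons need that much length to be told apart. Fit an affine registration to vessel branch points, which appear in both datasets.

4. **Identify each axon.** Trace the EM axons crossing a 5 µm box at its predicted position, dropping any that stray over 5 µm from its path. One usually remains after about 40 µm, though parallel bundles probably need longer. Confirm with independently marked enlargements, then use those to match neighbours.

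5. **Compare the optical tracings with EM.** Tracing mistakes can be common even with only about 1% of axons labelled.

6. **Score both enlargements and shafts.** The fraction of counted enlargements with synaptic specializations is p. The fraction of all presynaptic sites detected optically is s. Using p alone would leave out the missed synapses.

7. **Calculate p × N / (s × L).** With L in µm, multiply by 100. Propagate uncertainty in both fractions and resample axons or animals, because binomial intervals ignore variation between them. Recheck the calibration if fixation or scoring changes.

8. **If EM is unavailable, report raw density with a sensitivity range.** For example, assuming p = 0.6–0.95 and s = 0.75–1 gives about 0.6–1.3 times raw density. Label these values as assumptions, since nothing guarantees that the two errors balance.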